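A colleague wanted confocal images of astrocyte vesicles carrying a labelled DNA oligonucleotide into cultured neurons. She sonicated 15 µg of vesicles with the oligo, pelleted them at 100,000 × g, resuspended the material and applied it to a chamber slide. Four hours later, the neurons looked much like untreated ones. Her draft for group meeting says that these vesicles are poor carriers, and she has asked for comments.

The images cannot support that conclusion, because the neurons may have received hardly any vesicles. Re-pelleting so little material can remove almost the whole signal, whichever instrument reads it. She should repeat the loading in culture medium and apply everything, unspun. A neighbouring chamber should receive oligo alone at an identical final concentration. She can then wash both, image with fixed settings and subtract the control's mean intensity per cell. Evidence for this loss is limited, so she can check it by comparing bead-captured vesicle fluorescence before and after her spin.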